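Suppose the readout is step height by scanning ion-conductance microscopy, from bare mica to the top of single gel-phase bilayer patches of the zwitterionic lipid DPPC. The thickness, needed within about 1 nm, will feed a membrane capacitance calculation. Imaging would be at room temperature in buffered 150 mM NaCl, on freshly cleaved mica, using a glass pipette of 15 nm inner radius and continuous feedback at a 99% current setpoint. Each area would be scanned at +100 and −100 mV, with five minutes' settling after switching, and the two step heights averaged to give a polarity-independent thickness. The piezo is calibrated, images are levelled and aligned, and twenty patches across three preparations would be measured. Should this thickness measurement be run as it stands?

Your calibration, levelling and replication should handle scale, tilt and random error, and DPPC is safely in its gel phase at room temperature. What remains is whether the pipette keeps the same gap over mica and lipid, because any difference goes straight into the step height.

Constant current means constant gap when both surfaces behave as plain insulators. Here, DPPC is nearly neutral, while mica is strongly negative and carries a layer of excess counterions. The 0.8 nm Debye length looks reassuring beside a gap of order 15 nm, but at a 99% setpoint, a nanometre of height corresponds to only about 0.1% of the current. Small surface contributions therefore matter.

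Reversing the bias should cancel the part of that contribution that changes sign, namely rectification from salt accumulating or depleting near the tip. However, the counterions also conduct along the mica at either polarity. That lets the pipette approach closer before reaching its setpoint, making the mica look lower and the patch taller in both scans. Neither averaging nor settling removes this.

To size it, divide the surface conductance by the bulk conductivity, about 1.6 S/m. A mobile countercharge of 0.03 to 0.1 C/m², only part of mica's lattice charge, is equivalent to roughly 1 to 3 nm of extra electrolyte. The actual bias depends on tip geometry and ion mobility, but it could consume your whole tolerance on a 5 nm step while looking perfectly reproducible across twenty patches.

So I would not run it as it stands. Measure the step by low-force atomic force microscopy in the same buffer, where electrostatic offsets should be well screened. For the capacitance calculation, allow for the headgroups and underlying water included in that step, since the hydrocarbon core is the main dielectric.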